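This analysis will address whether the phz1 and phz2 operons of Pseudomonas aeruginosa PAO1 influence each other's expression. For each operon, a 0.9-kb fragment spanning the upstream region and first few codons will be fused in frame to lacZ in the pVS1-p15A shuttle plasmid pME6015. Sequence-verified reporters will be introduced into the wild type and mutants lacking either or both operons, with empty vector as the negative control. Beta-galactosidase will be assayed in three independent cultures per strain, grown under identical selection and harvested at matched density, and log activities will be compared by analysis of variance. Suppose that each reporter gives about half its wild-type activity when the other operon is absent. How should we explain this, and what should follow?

Your signal starts with plasmid DNA, passes through transcription and translation, and ends as enzyme activity per unit of cell density. At the first step, the deletions could alter plasmid dosage or general expression capacity. That would need to be a twofold change in both mutants, which is unlikely with a stable pVS1 replicon, identical selection and matched density.

Next, each fusion carries the native promoter, untranslated leader and start codon. Less enzyme could therefore mean less transcription, a less stable message or poorer translation. All count as reduced expression, but these constructs cannot separate them, and they omit any regulation acting further along the operon.

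Finally, phenazines carried into the assay could add absorbance, making the more pigmented wild type look more active. After dilution, this should be far below half of a healthy reporter signal, and empty vector in each strain would reveal it.

I would read the result as reciprocal positive influence, with each operon needed for full expression of the other. Because both encode biosynthetic enzymes, the likeliest explanation is indirect feedback through phenazine-1-carboxylic acid or a derivative such as pyocyanin. A shared product predicts that each reporter will also respond to losing its own operon and be lowest in the double mutant, which your strains already let you check. Next, add each phenazine to the double mutant at wild-type concentrations, alongside solvent controls. Cells can still convert the added acid through PhzM, PhzS and PhzH, so rescue alone will not identify the active compound. Then compare transcriptional fusions with your present reporters to locate the regulated step.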